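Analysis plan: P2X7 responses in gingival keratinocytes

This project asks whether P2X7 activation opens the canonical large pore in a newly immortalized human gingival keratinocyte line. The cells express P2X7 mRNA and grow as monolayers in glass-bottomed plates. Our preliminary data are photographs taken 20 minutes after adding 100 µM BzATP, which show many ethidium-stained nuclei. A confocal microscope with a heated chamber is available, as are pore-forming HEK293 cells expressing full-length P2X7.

The primary outcome will be antagonist-sensitive uptake of both ethidium bromide and TO-PRO-3 (394 and 671 Da as salts). The canonical pore passes cations up to roughly 900 Da and should admit both. Cells with more restricted permeability can equal a pore-forming control in ethidium-positive fraction while excluding the larger dye, so the preliminary photographs cannot answer our question.

Design. Each dye will be tested in parallel wells of keratinocytes and HEK293 controls receiving vehicle, BzATP, or BzATP with a selective P2X7 antagonist. We will verify receptor activation through a calcium response that needs extracellular calcium and is reduced by the antagonist.

Acquisition. Frames will be collected every five seconds for at least 20 minutes at 37°C with pH controlled. Excitation and collection will be at 543 and about 605 nm for ethidium, and 633 and about 661 nm for TO-PRO-3.

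Scoring. Each dye's threshold will be its vehicle mean plus three standard deviations. Shedding cells will be omitted because they can stain without a pore. We will report percent positive and time to first uptake, since endpoints conceal delayed entry. Supporting outcomes will be blebbing during imaging, and caspase-3 activation and viability at about 20 hours.

Decision rules. Entry of both dyes, inhibited by the antagonist, will support a canonical pore. If keratinocytes admit only ethidium while controls admit both, we will report ethidium permeability without detectable large-pore formation under these conditions, then stimulate longer or more strongly to check for slow entry. If controls exclude TO-PRO-3, we will troubleshoot and repeat the run.

Follow-up. Discordant dyes will prompt a search for truncated receptors by splice-junction PCR and an antibody that does not require the C-terminus. We will also retest stratified cultures, since differentiation may change permeability.

Limits. Evidence for this discordance is narrow, and its link to truncation is correlational. The assay will not identify ethidium's route or give an exact size cutoff, as the dyes also differ in charge.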